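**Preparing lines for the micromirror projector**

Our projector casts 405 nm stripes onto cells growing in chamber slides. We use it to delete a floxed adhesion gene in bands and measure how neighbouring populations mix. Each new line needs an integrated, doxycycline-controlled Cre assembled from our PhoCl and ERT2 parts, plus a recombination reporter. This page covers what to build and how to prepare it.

1. Assemble Cre-PhoCl-ERT2-linker-ERT2, leaving full-length Cre's N-terminus free. Two anchors improve retention, and one cut releases both.
2. Avoid putting PhoCl and ERT2 on each side. Although that looks tighter, such stable lines can photoconvert without recombining.
3. Give 24 hours of doxycycline, initially 2-10 nM, then wash and project promptly. Low, brief expression limits deletion between stripes.
4. Approve lines by reporter switching inside versus outside stripes after five to six days. Red stripes prove only exposure, and this design has not been widely tested.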